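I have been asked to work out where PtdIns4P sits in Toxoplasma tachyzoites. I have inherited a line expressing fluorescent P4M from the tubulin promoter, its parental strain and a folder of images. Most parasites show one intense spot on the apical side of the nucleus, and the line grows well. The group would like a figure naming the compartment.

These images arise from a protein binding a lipid inside a living cell that needs that lipid. P4M binds tightly, and this promoter makes plenty of it. That combination can pile up undersized vesicles full of dense granule cargo, probably by sequestering PtdIns4P. My spot could therefore be something the probe built, sitting about where I would expect the Golgi. Healthy growth tells me nothing, because parasites with these clusters grow normally.

What I need first is a GRA3 stain of this line, the parent and a non-binding P4M K568A line. Looking only at GRA3, I will call granules dispersed, clustered or absent in at least 50 vacuoles per line in each of three replicates. If clustering is common only with the binding probe, I must label the spot as induced.

For the figure, I will switch to the weaker binder GOLPH3, bin cells by total fluorescence and keep the bins whose granules resemble the parent's. TgSORTLR will identify the trans-Golgi. I can then name the pools, though I cannot rank their sizes.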